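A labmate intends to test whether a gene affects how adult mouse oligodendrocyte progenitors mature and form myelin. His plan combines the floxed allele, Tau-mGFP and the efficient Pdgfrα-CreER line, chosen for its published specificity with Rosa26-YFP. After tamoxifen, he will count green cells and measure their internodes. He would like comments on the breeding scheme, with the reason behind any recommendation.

I recommend another driver for the tracing. With Tau-mGFP, this one spreads GFP throughout motor cortex and corpus callosum, and single progenitors and new oligodendrocytes cannot be identified.

That reason is an observation, known from one adult C57BL/6 colony. Nobody knows the mechanism or which cell types are labeled. Tamoxifen might induce recombination outside the lineage, or recombination might occur without tamoxifen during development. The advice holds either way.

The separate, less efficient Pdgfrα-CreERT2 line gives countable cells with distinct internodes. Before breeding cohorts, he should stain pilot animals for GFP and PDGFRα at day 7 and at his endpoint, looking for separable cells and almost no signal in vehicle-treated littermates of the same genotype.

Deletion may reach only about half the progenitors, a rough guide from a single gene, so he must measure his own independently of GFP. Because partial deletion can mask a phenotype, my approval covers two cohorts: the weaker driver for tracing, and the efficient driver without Tau-mGFP, given EdU, for counting EdU-positive, CC1-positive new oligodendrocytes.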